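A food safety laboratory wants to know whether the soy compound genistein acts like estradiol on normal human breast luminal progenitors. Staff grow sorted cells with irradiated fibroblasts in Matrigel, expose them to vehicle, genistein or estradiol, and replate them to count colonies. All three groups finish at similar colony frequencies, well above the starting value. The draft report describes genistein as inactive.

Question 1: Why is that conclusion premature?

Answer: Even estradiol, the positive control, failed to stand out. Fibroblasts independently enrich progenitors and can conceal most of estradiol's roughly twofold effect. The rise in vehicle cultures points to such background stimulation.

Question 2: How should the comparison be rebuilt?

Answer: Omit fibroblasts from the gels and seed 50,000 progenitors per well of a 96-well plate so they persist unaided. Establish them for one week, then treat for another without pituitary extract or phenol red. Compare vehicle, genistein and 10 nM estradiol, each with and without 500 nM fulvestrant. Replate on feeders and calculate colonies per epithelial cell plated.

Question 3: What would make a negative result credible?

Answer: Findings vary among laboratories, and these conditions are not validated for genistein. Staff must first demonstrate a steady vehicle baseline and a fulvestrant-sensitive estradiol gain. They should also measure PGR, GREB1, H19 and ESR1 in steroid-deprived gels after 24 hours of estradiol, and possibly after seven days. PGR typically increases, yet unchanged PGR and TFF1 alone do not disqualify the cells.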